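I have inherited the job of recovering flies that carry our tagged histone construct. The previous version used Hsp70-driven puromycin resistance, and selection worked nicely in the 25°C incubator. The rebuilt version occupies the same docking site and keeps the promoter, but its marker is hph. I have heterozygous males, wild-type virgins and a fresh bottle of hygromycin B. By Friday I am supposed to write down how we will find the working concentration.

A quick titration at 25°C could wrongly condemn this line as nonresistant. Leaky Hsp70 expression that suffices for puromycin can fail for hph, even at the same site. I will therefore give 30 minutes at 37°C on days 1, 3, 5 and 7 after setup. Since the evidence covers only one hph insertion, I will titrate both heated and unheated vials, including wild-type controls. I want the lowest dose that kills every non-carrier while my cross yields about half as many adults as vehicle vials given the same heat treatment.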